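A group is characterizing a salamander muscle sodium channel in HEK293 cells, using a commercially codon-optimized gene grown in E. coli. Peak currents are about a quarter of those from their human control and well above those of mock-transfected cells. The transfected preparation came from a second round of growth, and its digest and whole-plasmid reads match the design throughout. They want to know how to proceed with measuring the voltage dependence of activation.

A plasmid preparation is copied from a whole bacterial population, so it reflects whichever cells grew best. If a channel gene burdens its host, cells that delete part of it can take over, and the harvested DNA shows wrong fragments or broken sequence. Routine optimization targets expression and need not remove that burden. When independent clones keep rearranging, it therefore makes sense to resynthesize the gene with synonymous codons as different from the original as possible.

That argument requires damaged DNA. Here the very preparation used for transfection matches its design after regrowth, so there is nothing for a redesign to repair. Intact channels from other species can simply express weakly.

The group should keep the construct and record as usual. Apply a series of voltage steps, subtract leak, and convert each peak current to conductance with G = I/(V − Vrev), where Vrev is the reversal potential. Normalize to maximum conductance and fit a Boltzmann curve for the midpoint and slope. Continue including mock controls and verifying each new preparation.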